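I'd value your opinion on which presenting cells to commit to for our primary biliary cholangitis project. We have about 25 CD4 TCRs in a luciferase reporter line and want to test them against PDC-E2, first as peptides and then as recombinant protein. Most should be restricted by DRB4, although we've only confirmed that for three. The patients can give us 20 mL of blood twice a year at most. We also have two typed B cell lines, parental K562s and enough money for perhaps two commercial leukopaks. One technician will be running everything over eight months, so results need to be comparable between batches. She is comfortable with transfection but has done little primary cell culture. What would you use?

I'd commit to a B cell line, provided one of yours expresses the patients' DRB4 allele. These lines grow easily, process protein and should stay consistent over eight months. Check the typing for the null allele DRB4*01:03:01:02N, often found with DR7 and DQ9.

Spend the first month testing both lines with your three confirmed TCRs. Start with 50,000 presenting cells and 50,000 reporters, loading peptide at 0.001 to 10 µM for two hours or protein at 1 to 30 µg/mL overnight, and read luciferase after six hours. Bank about 30 mycoplasma-free vials of the better line, thaw afresh monthly and put a reference TCR titration on every plate.

Alongside that, make stable K562s expressing DRA and DRB4 to assign restriction, since B cells carry several class II molecules. Use the patient's other alleles for TCRs that fail. If neither B line is suitable, these K562s become your main platform, with CD74 and HLA-DM added for protein work.

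B cells take up soluble protein inefficiently, so hold the leukopak money for TCRs that recognize peptide but miss protein. One DRB4-positive donor, frozen as monocyte aliquots, would let you retest those on dendritic cells in a single campaign. Dendritic cells might present their own PDC-E2 and mask a response to added protein, so if a TCR fires on unloaded cells, test those with anti-DR and its isotype and retry protein on the monocytes before scoring it. Save patient blood for HLA typing and making autologous EBV lines.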